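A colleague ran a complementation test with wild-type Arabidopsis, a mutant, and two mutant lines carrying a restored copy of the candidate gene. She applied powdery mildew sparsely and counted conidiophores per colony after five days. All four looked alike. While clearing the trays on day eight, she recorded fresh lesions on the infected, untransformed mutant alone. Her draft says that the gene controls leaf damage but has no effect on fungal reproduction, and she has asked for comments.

The lesions were fresh on day eight, three days after the fungus was scored. Her counts therefore describe growth before the mutant visibly responded. Powdery mildew depends on living cells, and sparse inoculation can make necrosis both later and milder. Under those conditions, a resistant mutant can match wild type, leaving no difference for the transgene to rescue.

She should repeat the test at about 100 conidia/mm² and measure sporulation per leaf area on day seven. All four lines should be inoculated together at roughly three weeks old, with agar-coated coverslips between pots to confirm the dose. A pilot should check that harvest falls about three days after lesion onset, since the suggested settings may not transfer to every mutant.

For each line, she needs at least ten leaves from different plants. After photographing them to quantify green, yellow and brown tissue, she should stain with trypan blue and count mature conidiophores in five random fields of about 0.16 mm² each. Fields that land on dead or uncolonized tissue stay in. Since colonies overlap at this dose, the measure is total count ÷ (number of fields × field area), with plants as replicates and a second, independent inoculation.

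A companion tray at about 1 conidium/mm² should supply hyphal lengths through day four and per-colony counts on day five. An uninoculated tray should remain free of lesions.

If the mutant supports normal early growth but less late sporulation, and the restored lines resemble wild type, that would link the gene to late-acting resistance. It would not establish necrosis as the cause. Any claim about density itself needs per-area comparisons of the lines at 1, 20 and 100 conidia/mm² on both days. Her present conclusion is supported only if the lines still match after lesions have had several days to develop.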